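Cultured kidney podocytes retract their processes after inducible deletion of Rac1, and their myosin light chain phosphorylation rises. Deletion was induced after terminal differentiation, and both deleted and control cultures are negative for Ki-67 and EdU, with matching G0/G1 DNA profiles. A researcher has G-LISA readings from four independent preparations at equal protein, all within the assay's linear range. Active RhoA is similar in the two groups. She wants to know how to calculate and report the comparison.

Begin with what enters the well. Let control cells have activity a per unit protein. If a fraction f of mutant cells has activity ka and the rest remain at a, their lysate gives (1 − f)a + fka. Dividing by the control value yields

R = 1 + f(k − 1).

In a proliferating mutant with a division defect, an increase may be confined to G2. Then f is small, R stays near 1, and synchronized fractions are needed to expose the change.

These podocytes, however, have left the cell cycle. There is no G2 subpopulation to dilute, so synchronization would add drug exposure and enrich nothing. For a change shared across the culture, f = 1 and R = k, which makes the ordinary bulk comparison appropriate.

She should subtract the blank, divide the deleted value by its matched control for each preparation, and average the four log ratios. Back-transforming that mean and its confidence interval gives the fold change. If the interval includes 1, she can report no detectable change in bulk RhoA activity, with the interval showing how large a difference remains plausible.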